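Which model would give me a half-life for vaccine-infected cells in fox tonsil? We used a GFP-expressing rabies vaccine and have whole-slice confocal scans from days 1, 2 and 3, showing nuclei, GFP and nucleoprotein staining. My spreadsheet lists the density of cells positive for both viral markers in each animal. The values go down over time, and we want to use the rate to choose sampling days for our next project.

The usual first move is to fit an exponential to that spreadsheet, but its slope would mix cell removal with reporter loss. After day 1, some nucleoprotein-rich cells lack GFP, making clearance look too fast. Go back to the scans, locate and count cells by nucleoprotein alone, and keep GFP as an annotation. No established correction factor can replace this recount. If the new densities decline, fit ln(density) = a − kt and report ln(2)/k as the apparent half-life of antigen-positive cells. If they do not, these days support no clearance half-life.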